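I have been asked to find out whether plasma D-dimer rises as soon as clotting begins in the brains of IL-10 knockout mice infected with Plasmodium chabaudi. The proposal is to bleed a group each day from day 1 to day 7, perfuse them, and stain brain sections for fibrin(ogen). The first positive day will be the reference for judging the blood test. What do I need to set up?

What catches my eye is that the reference date comes from perfused sections. In this model they are inconclusive on day 3, when live imaging already shows transient coagula flowing through the cortex. With a late reference, I could credit D-dimer with predicting clotting that was already under way.

I could drop the perfusion, but washout is only a guess. A section might miss rare, passing objects however I fix it.

So I need recordings from infected and uninfected knockouts, beginning on day 1. I'll give 100 µL of Alexa 488 fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours beforehand, and mark plasma with 2% Evans blue at 4 mL/kg intraperitoneally. Under anaesthesia, I'll collect two-photon stacks at 4–6 sites through thinned skull, plus 15–45 minute time series, and count coagula blind. That reaches only 50–200 µm, so my claim will concern superficial cortex.

I'll measure D-dimer in matched, unlabelled mice and judge it against the first day on which infected recordings show more coagula than control recordings.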